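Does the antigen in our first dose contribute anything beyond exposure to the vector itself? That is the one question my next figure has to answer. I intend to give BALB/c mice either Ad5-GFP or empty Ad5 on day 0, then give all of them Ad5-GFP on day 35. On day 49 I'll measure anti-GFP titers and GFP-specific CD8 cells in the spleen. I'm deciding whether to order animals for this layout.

I should keep the empty-vector-first group as my comparator and place the order.

The layout would mislead me if I wanted the total benefit of adding a first dose. Mice that have already seen Ad5 usually respond less to an antigen it delivers later, so they tend to set too low a baseline for that purpose. That claim would need a buffer-first group, along with my own check of the vector's effect, since findings vary among labs and sometimes include higher antibodies.

My figure, though, asks what the antigen contributes beyond vector exposure. To answer that, both groups have to reach day 35 having met the same amount of Ad5. Whether that encounter dampens or lifts the next response, it belongs on both sides of the comparison. Substituting buffer would change the antigen and the vector together, and I couldn't separate them.

I'll match the first injections by particle count, analyze titers and CD8 cells separately, and label each difference as the contribution of GFP in the prime.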